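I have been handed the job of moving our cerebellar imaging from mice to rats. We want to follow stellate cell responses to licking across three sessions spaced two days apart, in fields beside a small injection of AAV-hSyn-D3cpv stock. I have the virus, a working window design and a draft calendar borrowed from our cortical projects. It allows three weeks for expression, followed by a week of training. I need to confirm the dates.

I should find out when these cells begin to deteriorate and schedule everything backward from there. In mice, interneurons near this kind of injection are bright by days 3–4 but may be usable only until about day 6, or day 12 with mannitol. If rats are similar, the borrowed calendar starts after my cells have died. The mouse evidence is slim and may not transfer, so the pilot matters most.

First, I will settle the preparation. The mouse mannitol regimen is 15% at 30 mL/kg intraperitoneally, 15 minutes before the virus, with the window fitted a day later. I will ask our veterinarian what is appropriate for rats.

Second, I will pilot that exact preparation, batch and dose. From day 3, I will take stacks of the same cells every two to three days, watching for beaded basket axons, swollen somata and disappearances. My deadline will fall two to three days before the earliest change. Until then, I will pencil in day 10 with mannitol or day 5 without.

Third, I will use latest start = deadline − (sessions − 1) × spacing. A day 10 deadline gives 10 − 2 × 2 = day 6, so I will reserve days 5, 7 and 9. A day 5 deadline cannot accommodate this design.

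Fourth, I will move handling, apparatus familiarization and lick training ahead of the injection, with a separate, earlier headplate surgery. After about three days of recovery, healthy rats can have a refresher and cell mapping on days 3–4.

Finally, I will collect stacks at each session and about three days after the series, flag recordings made just before damage, and counterbalance any treatments. Damage in previously unimaged fields would argue against photodamage. I will not accept ordinary brightness or resting calcium as proof of health, and I will book later only if the pilot supports it.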